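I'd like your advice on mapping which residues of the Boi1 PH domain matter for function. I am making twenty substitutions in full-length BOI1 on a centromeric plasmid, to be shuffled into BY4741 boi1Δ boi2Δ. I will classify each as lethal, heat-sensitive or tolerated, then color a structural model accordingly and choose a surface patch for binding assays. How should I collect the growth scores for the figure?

Most people would compare 26°C with 37°C and call anything that grows on both tolerated. That could put the wrong colors on your model. In your strain, some plasmid-borne mutants of full-length BOI1 fail at 35°C despite growing quite well at 37°C, so an important residue could appear dispensable.

Shuffle out the wild-type plasmid at 26°C. For each viable variant, spot identical serial dilutions beside the parent on matched plates, and incubate for two days at measured temperatures of 26°C, 35°C and 37°C. Call a variant heat-sensitive if it grows at 26°C and fails at 35°C, regardless of the hottest plate. Note separately any that fail only at 37°C, and any that grow clearly better at 37°C than at 35°C while the parent grows well at both.

Don't label that last group as lipid-binding residues on growth alone. Compensation by increased PI(4,5)P2 at 37°C is just one possible explanation. Color the model with the 35°C failures counted as defects, and choose your patch from that map.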